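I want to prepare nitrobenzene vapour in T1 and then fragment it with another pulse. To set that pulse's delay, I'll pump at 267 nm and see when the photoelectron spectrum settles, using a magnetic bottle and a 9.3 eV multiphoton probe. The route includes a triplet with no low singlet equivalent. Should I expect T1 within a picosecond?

You're judging completion with a detector that may recognise only some stages, which makes the others seem skipped. In some bacterial mutants, sequencing that requires a phosphate end misses newly cut RNA and presents a later, trimmed fragment as the first product.

Your intermediate triplet risks the same fate, probably because its hole is deep and its matching cation state too high. The spectrum may settle within a picosecond while T1 takes several, so you'd fragment the wrong state.

Treat the unseen step as possibly slow. Compute each state's gap to the cation sharing its hole, and distrust the probe wherever that nears or passes 9.3 eV. Estimate T1's rise by transient absorption in hexane with the same pump, then confirm the gas-phase delay with extreme-ultraviolet probing.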